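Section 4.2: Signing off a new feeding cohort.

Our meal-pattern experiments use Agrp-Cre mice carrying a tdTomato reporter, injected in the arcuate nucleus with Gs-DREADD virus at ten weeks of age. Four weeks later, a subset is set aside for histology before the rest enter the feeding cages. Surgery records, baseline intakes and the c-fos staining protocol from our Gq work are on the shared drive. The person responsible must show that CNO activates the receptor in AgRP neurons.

1. Perfuse fed mice early in the light phase, two hours after saline or CNO (1 mg/kg intraperitoneally), because fasting raises phosphorylated CREB (pCREB).
2. Score the percentage of tdTomato cells containing pCREB. Unlike Gq, Gs can raise pCREB and drive days of feeding without detectable c-fos induction.
3. Use 16(σ/Δ)² + 1 mice per group, taking the difference Δ and between-mouse standard deviation σ from a pCREB pilot, because Gq effect sizes do not transfer.
4. Record c-fos too, since the evidence is limited, but never fail a cohort for lacking it.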